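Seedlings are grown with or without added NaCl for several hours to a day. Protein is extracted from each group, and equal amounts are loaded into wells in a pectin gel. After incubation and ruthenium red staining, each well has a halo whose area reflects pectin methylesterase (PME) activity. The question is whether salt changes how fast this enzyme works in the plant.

The usual comparison puts both extracts on one gel, which erases the ionic difference being tested. To see why, write activity roughly as A = E × k(s), where E is enzyme amount and k(s) is its rate in ionic surroundings s.

In plants, the treated-to-control ratio is (E treated / E control) × k(salt) / k(control). On a shared gel, both rates become k(gel) and cancel, leaving only the ratio of amounts. Salt appears to raise k rather than E, so the halos match.

To recover k, hold E fixed and vary s. Extract with 500 mM KCl, keeping NaCl out of the controls. Divide at least three independent extracts between gels with and without 100 mM added NaCl, loading 5 µg protein in equal buffer volumes. Incubate overnight at 37°C, stain, and compare areas within each extract.

If k also rises in the plant, its pectin should lose methyl esters. Test this by dot-blotting wall extracts from both groups with the 2F4 antibody. A stronger signal after salt, larger halos on salted gels and unchanged extractable activity together support activation, although inside the plant it remains an inference.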